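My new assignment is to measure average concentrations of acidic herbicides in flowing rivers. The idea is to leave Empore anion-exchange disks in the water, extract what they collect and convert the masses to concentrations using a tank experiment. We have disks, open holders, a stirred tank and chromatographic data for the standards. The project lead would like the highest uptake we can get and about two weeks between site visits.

I should cover the disks with 0.2 µm polyethersulfone membranes and calibrate them that way, keeping bare disks for detection surveys of one to four days. An open face collects faster, but in a brisk current the disk can begin to lose its integrity at around seven days. My whole second week could yield disks I can barely process, however well I clean the extracts. That timing is poorly established and unexplained, so any longer bare exposure needs a test with spares first.

I will soak the membranes in methanol overnight and rinse them. The disks get acetone, methanol, water, 1 M sodium hydroxide and water, in that order, and then stay wet.

Next I will check recovery by spiking disks, drying them and eluting with 10 mL of 9:1 ethyl acetate/acetic acid. I need to watch acids with a pKa near 2, such as clopyralid, which may recover poorly. All the acetic acid must evaporate before methylation.

In the tank, I will replace the spiked river water before the samplers clear about 10% of its volume, measuring concentrations on both sides of each change. Disks removed at intervals will give masses to fit to M(t) = M∞(1 − exp(−kt)), where M∞ is the equilibrium mass. Each compound's half-time is ln(2)/k. Regressing mass on time up to there, then dividing the slope by the mean water concentration, gives its sampling rate Rs.

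Field averages follow from M/(Rs × t), but the visits may have to be closer together. A covered disk can be halfway to equilibrium by day six, and staying beyond the linear period underestimates a steady concentration. I will go past a half-time only if later points barely alter the slope. At every retrieval I will note each disk's condition, and afterwards I will compare the replicates.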